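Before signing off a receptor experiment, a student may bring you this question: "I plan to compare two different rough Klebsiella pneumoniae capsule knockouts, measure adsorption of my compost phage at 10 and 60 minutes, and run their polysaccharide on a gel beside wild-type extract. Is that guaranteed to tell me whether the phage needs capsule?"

No, but it is the right plan. Rough mutants can keep large polysaccharide and bind most phage, while others bind almost none.

1. Run the full comparison, because outcomes differ by laboratory and your pair needs checking.
2. Accept an hour of background-level mutant adsorption as support for capsule dependence, since slow binding has had time to show.
3. Pursue another receptor if chemically capsule-free cells bind, since capsule is then excluded.
4. If a binder retains large polymer, staining cannot identify it. Try a capsule-specific depolymerase first, and follow both band and binding.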